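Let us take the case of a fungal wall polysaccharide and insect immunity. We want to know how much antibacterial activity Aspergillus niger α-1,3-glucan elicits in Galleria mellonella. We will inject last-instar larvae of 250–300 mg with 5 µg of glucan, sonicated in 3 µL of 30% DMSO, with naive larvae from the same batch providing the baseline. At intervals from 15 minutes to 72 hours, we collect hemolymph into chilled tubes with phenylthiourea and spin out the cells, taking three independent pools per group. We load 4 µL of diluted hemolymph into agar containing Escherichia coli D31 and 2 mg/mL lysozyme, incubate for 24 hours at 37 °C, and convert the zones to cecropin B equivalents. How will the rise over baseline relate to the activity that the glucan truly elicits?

The zone assay was developed for immune insect hemolymph and cecropin-like peptides. It relies on the active material being soluble, diffusible and effective against a sensitive indicator strain. Cell-free Galleria hemolymph has these properties, phenylthiourea suppresses melanization, and the excess lysozyme in the agar should largely mask differences in the larvae's own lysozyme. Although a peptide mixture will not diffuse exactly like cecropin B, the equivalents remain a reasonable comparative scale.

The naive baseline relies on something less secure, namely that delivery contributes little to the response. That is a tolerable approximation for a powerful elicitor, such as bacteria in saline. Here the stimulus is a small dose of a purified, water-insoluble polysaccharide, and delivering it requires both a wound and about 1 mg of DMSO. This amounts to roughly 0.3–0.4% of body mass, with tissue at the injection site briefly meeting a 30% solution. Puncturing the cuticle itself induces antimicrobial peptides in Galleria, through damage signals and microbes carried in from the surface, and solvent injury may add to this. Naive larvae experience none of it.

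To be negligible, this response would have to be a small fraction of the response to glucan. That is unlikely with a sensitized assay and a baseline near zero. Timing will not separate the two, since both should develop over several hours and can persist for a day or longer.

The rise over baseline will therefore probably overestimate the activity elicited by the glucan, and wherever the response is weak, the injection could account for most of it. The exact share cannot be recovered from this design. Larvae from the same batch should receive 3 µL of identically sonicated 30% DMSO and be sampled at every time point. The glucan's contribution is then the difference between the glucan and vehicle groups, calculated after conversion to cecropin B equivalents.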